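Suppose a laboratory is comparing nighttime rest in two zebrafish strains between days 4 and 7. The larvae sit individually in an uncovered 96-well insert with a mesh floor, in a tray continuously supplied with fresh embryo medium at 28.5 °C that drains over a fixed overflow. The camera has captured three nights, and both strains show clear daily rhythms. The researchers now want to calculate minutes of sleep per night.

You will remember that isolated wells get saltier as they evaporate over days, then are diluted suddenly when refilled. That is why we normally cover such plates with optical adhesive film and reject wells containing bubbles.

Here, however, fresh medium reaches every larva through the mesh, and the overflow fixes the depth. Salts cannot accumulate, so leaving the insert uncovered was fine. Proceed with the ordinary analysis. Count each stretch of inactivity lasting at least one minute as sleep, total those stretches for each larva and night, and compare the strains.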